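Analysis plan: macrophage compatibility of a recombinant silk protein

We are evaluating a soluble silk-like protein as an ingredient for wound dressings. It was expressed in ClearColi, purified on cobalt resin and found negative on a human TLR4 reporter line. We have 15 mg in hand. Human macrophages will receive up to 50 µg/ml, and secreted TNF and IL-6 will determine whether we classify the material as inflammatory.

Cytokine results will be interpreted only after polymyxin B cleanup. A negative TLR4 test misses other bacterial stimulants, probably lipoproteins, whose activity this resin can strongly reduce.

We will dialyze into PBS at pH 7.4, adjust to 1 mg/ml and reserve an untreated portion. Each milligram will be mixed for 8 hours at room temperature with 200 µl of resin, washed twice in endotoxin-free PBS. Because these conditions have limited support, a pilot will check stability and recovery. After bead removal and sterile filtration, we will remeasure concentration.

Both portions will be titrated at matched concentrations on THP-1 NF-κB reporters with added TLR4, MD2 and CD14, alongside buffer, ultrapure LPS and synthetic lipopeptide. A line with little CD14 will not be accepted, since it may detect the lipopeptide well yet barely register these contaminants.

The batch passes if it matches buffer at 50 µg/ml. Otherwise, it receives fresh resin. We will call the silk inflammatory only if macrophage cytokines exceed those from an identically processed empty-vector preparation.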